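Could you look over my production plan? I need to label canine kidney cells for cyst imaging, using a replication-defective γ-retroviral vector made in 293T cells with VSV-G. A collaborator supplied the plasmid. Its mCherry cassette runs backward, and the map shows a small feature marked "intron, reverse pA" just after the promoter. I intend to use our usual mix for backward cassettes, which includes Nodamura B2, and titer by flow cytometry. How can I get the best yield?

That small feature after the promoter changes which mix you should use. It should terminate the mCherry transcript before it can pair with the vector genome. Your usual mix contains B2 to cope with exactly that double-stranded RNA, and where none forms, B2 can cost you titer. Start without it.

Confirm the design first. The intron should face the same way as the genome, 10–30 nucleotides beyond the backward promoter's transcription start, with its antisense polyadenylation signal trimmed to spare the genome. Look also for splice sites on either side of the packaging signal. These could compete, so a backbone lacking them is preferable.

Next, transfect just the transfer, packaging and VSV-G plasmids. Expect little red signal from the plasmid itself. Expression returns in your kidney cells because the packaged RNA has been spliced.

Titer a dilution series and use wells below 20% positive. TU/mL equals the red fraction times cells seeded, divided by mL of supernatant. Include a vector without the insert, since matching brightness tells you splicing is working well.

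If the yield is disappointing and splicing looks sound, consider your envelope. VSV-G lets finished particles enter 293T cells, where their intron-free cassettes may generate double-stranded RNA again. Try 20 nM bafilomycin A1 for three hours before the next-day medium change, or V-ATPase knockdown, to limit endosomal acidification. Hope for partial recovery at most.

Neither that benefit nor the B2 penalty is established for VSV-G γ-retroviral vectors. The former is borrowed from lentiviral production and the latter from ecotropic production. Test each separately against the plain mix in at least three paired preparations, using empty plasmid to balance DNA and solvent as the drug control. Adopt only what consistently helps.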